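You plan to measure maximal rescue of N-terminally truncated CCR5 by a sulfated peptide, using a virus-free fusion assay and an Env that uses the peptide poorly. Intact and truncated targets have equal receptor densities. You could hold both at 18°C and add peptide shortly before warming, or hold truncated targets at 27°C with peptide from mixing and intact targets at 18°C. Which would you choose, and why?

Model answer: Receptor abundance could confound the comparison, but it is matched.

The first design imposes the reference's conditions on a different candidate, which tends to underrate that candidate. In the same way, fibroblasts that sustain primary lung cells erode the identity of stem-cell-derived ones grown for comparison. Here the cold suits intact CCR5, so rescue would look too small.

The second design is better. The slow step is probably engagement of truncated CCR5, which requires bound peptide, so time spent without peptide achieves little. Add 200 μM at mixing and hold for two hours at about 27°C, confirming that fusion remains arrested. Hold the reference at 18°C, then give both two hours at 37°C without removing the peptide.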